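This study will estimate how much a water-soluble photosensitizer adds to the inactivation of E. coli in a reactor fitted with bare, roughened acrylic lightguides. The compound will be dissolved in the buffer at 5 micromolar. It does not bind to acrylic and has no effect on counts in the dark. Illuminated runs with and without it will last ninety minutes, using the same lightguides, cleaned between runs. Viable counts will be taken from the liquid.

A fall in the suspended count will combine the background loss that occurs with acrylic present, any damage from light alone, and killing by the illuminated sensitizer. A control is suitable for subtraction when it shares the first two contributions with the treatment.

That requirement can fail when a sensitizer is applied as a coating. Bare roughened acrylic costs an E. coli suspension about half its count over a couple of hours, and a ZnF16Pc coating nearly abolishes this dark loss, so a bare control overcorrects. Here the compound stays in solution and leaves dark counts unchanged. Cells meet the same bare acrylic in both arms, and the sensitizer-free run carries the appropriate background.

We will perform at least three independent pairs of runs, matching the inoculum, irradiance and mixing, and plating at zero and ninety minutes. Each run's reduction will be log10(N0/N90). We will subtract the illuminated, sensitizer-free reduction from the illuminated, sensitizer-containing reduction within each pair, and report the mean difference and its confidence interval as the sensitizer's effect.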